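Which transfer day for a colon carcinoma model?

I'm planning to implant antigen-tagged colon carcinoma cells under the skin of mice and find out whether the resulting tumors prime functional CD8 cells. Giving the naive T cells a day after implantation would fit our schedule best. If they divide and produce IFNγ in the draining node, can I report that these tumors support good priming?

Not from that transfer alone. In mouse lung melanoma, next-day transfers can respond well while established nodules produce division with little IFNγ, even in tumor-free nodes. Labs get mixed results, and your tumor and site differ, so treat this as a risk to check.

Add a transfer once tumors are established but before nodal spread, with a noninvasive line alongside if available. Five days after each transfer, score division, IFNγ and nodal tumor separately. If IFNγ holds up, report good priming at that stage. If only division does, report poor IFNγ priming by established tumors.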